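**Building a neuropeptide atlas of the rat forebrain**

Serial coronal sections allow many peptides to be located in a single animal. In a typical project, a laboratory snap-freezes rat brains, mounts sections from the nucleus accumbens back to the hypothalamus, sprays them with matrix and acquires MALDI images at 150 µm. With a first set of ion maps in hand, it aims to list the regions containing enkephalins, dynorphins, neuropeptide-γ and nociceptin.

An ion map arises from whatever peptide survives until analysis. Peptidases keep cutting after death, halt in frozen tissue, and probably resume as sections thaw onto slides. Even freezing at one minute therefore yields an atlas with false blanks.

The remedy is heat stabilization ahead of freezing. Preheat a conductive stabilizer to 95 °C. Place the freshly removed brain whole in its holder, draw the vacuum, and begin heating within sixty seconds of decapitation, timing every animal alike. Use the structure-preserving setting for fresh tissue, allow the full duration for the brain's thickness, and then freeze for storage at −80 °C.

Intact signals commonly improve by a factor of about two to six, and nociceptin and neuropeptide-γ may be detectable only this way. The accompanying flattening and small voids are acceptable at 150 µm, but much finer imaging calls for a morphology test.

These gains are approximate, and how colder freezing compares is uncertain. Verify them against your own frozen controls by dividing substance P(1–9) by intact substance P regionally. The numerator should fall as the denominator rises.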